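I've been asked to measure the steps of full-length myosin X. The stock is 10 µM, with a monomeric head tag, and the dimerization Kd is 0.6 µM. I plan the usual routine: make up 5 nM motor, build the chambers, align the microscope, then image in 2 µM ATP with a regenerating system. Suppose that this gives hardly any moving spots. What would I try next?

ATP depletion would be the obvious suspect, but the regenerating system covers it. What I notice is the long wait between lowering the concentration and looking. A weak complex doesn't vanish on dilution. It decays at its own rate, and any preparation done in the meantime uses up the period in which it could be seen.

My chains would begin 84% paired and slide towards less than 2% while I handled coverslips. Empty movies would then seem to confirm that the native motor is too weakly associated, or too inhibited, to study. I might move to a zipper construct and end up measuring the steps of an altered geometry.

So I'd change the order of work first. Full-length myosin X offers enough active dimers, without cargo or a zipper, if diluted at the last moment. They probably hold together long enough to be filmed, though I have no measured lifetime to rely on. I'll finish the chambers and alignment while the motor stays at 10 µM, then dilute to 5 nM and load straight away, once per chamber, keeping ATP at 2 µM to resolve steps. I'll also load some of the old dilution, which should give fewer runs if the wait is to blame.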